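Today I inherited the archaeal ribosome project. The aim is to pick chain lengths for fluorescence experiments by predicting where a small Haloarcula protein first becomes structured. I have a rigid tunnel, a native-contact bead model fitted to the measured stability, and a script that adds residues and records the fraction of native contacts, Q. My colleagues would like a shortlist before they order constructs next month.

My first instinct is to grow the chains fast and call any early structure a conservative finding, since it formed despite the hurry. But that assumes folding is the only thing that takes time. Each new bead needs the earlier ones to diffuse toward the exit. If they lag, they may bunch up and make extra contacts, and I could recommend constructs that are too short.

I'll start from the real time per residue multiplied by the ratio of simulated to experimental refolding time. I'll also clock escape after release, and distrust an interval much shorter than that.

That only gets me a candidate. To accept it, I need about 40 independent runs there and 40 with tenfold longer waits, with mean Q agreeing within uncertainty at each length. Extra contacts in the quicker set mean I slow down and compare again.

The bunching explanation is not firmly established, so I would also halt growth and see whether those contacts fade. The shortlist will come from the quickest setting that passes.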